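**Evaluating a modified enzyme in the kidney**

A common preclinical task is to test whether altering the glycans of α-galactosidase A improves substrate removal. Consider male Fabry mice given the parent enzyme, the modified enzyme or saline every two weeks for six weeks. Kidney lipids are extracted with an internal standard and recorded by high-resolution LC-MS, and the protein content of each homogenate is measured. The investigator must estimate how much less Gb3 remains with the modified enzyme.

Gb3 in Fabry mouse kidney behaves as two pools. Non-hydroxylated species fall with enzyme treatment, whereas species bearing one or two additional ceramide hydroxyls stay almost unchanged. A ratio of totals therefore takes the form (A + H)/(B + H), where A and B are the responsive residues and H is the persistent pool. The better both enzymes work, the more H dominates and the closer this ratio comes to one.

Estimate A/B directly. Using pooled control and treated extracts, list the species in all three classes across chain lengths and unsaturation. Quantify them against the standard, express them per milligram of protein, and add them by class for each animal. For the non-hydroxylated sums, calculate exp(mean ln modified − mean ln parent) with its confidence interval. Present 100 × treated/saline for each class and the total as well, because hydroxylated Gb3 remains stored substrate.

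This pattern rests on limited evidence, and the gain in discrimination is inferred. Confirm that H stays near its saline value, especially in females or with longer treatment.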